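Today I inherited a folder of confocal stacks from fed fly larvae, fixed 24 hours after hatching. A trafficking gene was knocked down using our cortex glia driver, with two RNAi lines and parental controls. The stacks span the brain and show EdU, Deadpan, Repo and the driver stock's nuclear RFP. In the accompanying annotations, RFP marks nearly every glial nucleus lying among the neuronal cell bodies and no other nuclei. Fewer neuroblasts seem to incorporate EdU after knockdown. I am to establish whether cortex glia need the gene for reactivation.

I can score this in the usual way and read it as a cortex glia knockdown. Such a reading goes wrong when a driver's reputation stands in for its expression at the age and place being tested. If a second population is labeled, every RNAi line hits that population too, and the phenotype could come from either. Here the annotations come from the experimental brains themselves, and they put the label in cortex glia alone. There is no second population in these brains to separate, so another reporter cross or a GAL80 experiment is unnecessary.

My plan is as follows.

1. I will have the files renamed so that I cannot see the genotypes, and exclude damaged specimens before scoring.
2. I will identify neuroblasts by Deadpan in one complete hemisphere per larva, leaving out the ventral nerve cord because the question concerns the brain.
3. I will set aside the mushroom body and lateral neuroblasts that never become quiescent, since their division says nothing about reactivation.
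4. I will apply one rule for calling EdU throughout, then divide the EdU-positive neuroblasts by all scored neuroblasts in each hemisphere. I will also record the totals, so that missing cells are not mistaken for dormant ones.
5. After unblinding, I will compare each knockdown with its driver-only and RNAi-only controls, using the larva as the replicate and reporting effect sizes with confidence intervals.
6. I will check that both RNAi lines agree, which makes an off-target effect unlikely.

If both lower the reactivated fraction, I will write that the gene is required in cortex glia for timely neuroblast reactivation in the brain at this stage. One of the existing RFP images can go beside the graph.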